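A sterilising filter is meant to separate microbes from water. Marine ecologists use one to collect bacteria from the sea, but roughly a tenth of the cells can slip through and go down the drain. Because these are the smallest kinds, the catch is both short and skewed.

The weakness is a general one. A separation sorts by physical behaviour, which needn't match the categories that the scientist has in mind.

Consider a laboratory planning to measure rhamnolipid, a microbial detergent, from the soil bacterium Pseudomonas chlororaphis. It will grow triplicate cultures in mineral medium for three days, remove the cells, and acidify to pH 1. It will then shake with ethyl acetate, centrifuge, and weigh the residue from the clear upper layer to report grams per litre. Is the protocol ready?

Once again, a single collected portion stands in for everything, and whatever goes elsewhere is silently subtracted. The solvent corresponds to the filter's catch. The counterpart of the escaping cells is product in the interphase, a layer between solvent and water, where proteins probably trap it.

With the related Pseudomonas putida, that layer is heavy at pH 1. If this species behaves alike, it will look a poorer producer than it is. And whereas ecologists can find their missing cells in the water, this laboratory could find the water nearly empty and be falsely reassured.

The protocol needs a pilot, because either too much or too little acid can cost product. About pH 3 suits P. putida in minimal medium, but may not transfer. Extract triplicate portions at pH 2, 3, 4 and 5. Measure rhamnolipid in the starting liquid and in the solvent by chromatography, multiplying concentrations by measured volumes. Adopt the pH with the highest recovery in the solvent and the cleanest boundary.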